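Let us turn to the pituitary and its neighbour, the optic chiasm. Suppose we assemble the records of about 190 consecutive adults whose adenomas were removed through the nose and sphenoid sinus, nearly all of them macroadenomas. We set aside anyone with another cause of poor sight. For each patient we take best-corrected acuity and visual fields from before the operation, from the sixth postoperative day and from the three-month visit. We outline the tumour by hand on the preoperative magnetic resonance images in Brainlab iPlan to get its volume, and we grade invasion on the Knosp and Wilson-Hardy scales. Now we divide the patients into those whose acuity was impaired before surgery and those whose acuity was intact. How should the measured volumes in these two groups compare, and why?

Let's sketch the sella, with the chiasm roughly a centimetre above the gland. An adenoma has to grow up through that gap before it can affect sight. It usually compresses the crossing nasal fibres first, giving upper temporal field loss and then bitemporal hemianopia. Acuity tends to fall later, because it survives while either half of the foveal projection works. Losing it generally takes deeper chiasmal compression or involvement of an optic nerve, and both become likelier as the tumour grows.

We should ask whether volume is too blunt a measure. A tumour can spread down into the sphenoid or sideways into the cavernous sinus without touching the chiasm, while a modest one pointing upwards can do real damage. Chiasmal position varies too. To erase the relationship, though, growth direction would have to dominate so completely that size told us almost nothing about height. Large adenomas commonly extend upwards, so we expect scatter around a clear trend.

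Could selecting surgical patients, nearly all with macroadenomas, flatten the comparison? It removes most tiny tumours, and our intact group will include people who already have field defects. But a sphere 1.5 cm across holds about 1.8 cm³ and one 3 cm across holds about 14 cm³. We retain plenty of range, far more than the error in manual outlining.

So we expect the patients with impaired acuity to have clearly larger tumours on average, as a rough estimate one and a half to two times the volume, because larger tumours more often compress the optic pathway severely. The distributions will be right-skewed and will overlap, so no volume cutoff will classify individuals cleanly. Suprasellar extension should track visual loss more closely than Knosp grade, which describes lateral spread.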